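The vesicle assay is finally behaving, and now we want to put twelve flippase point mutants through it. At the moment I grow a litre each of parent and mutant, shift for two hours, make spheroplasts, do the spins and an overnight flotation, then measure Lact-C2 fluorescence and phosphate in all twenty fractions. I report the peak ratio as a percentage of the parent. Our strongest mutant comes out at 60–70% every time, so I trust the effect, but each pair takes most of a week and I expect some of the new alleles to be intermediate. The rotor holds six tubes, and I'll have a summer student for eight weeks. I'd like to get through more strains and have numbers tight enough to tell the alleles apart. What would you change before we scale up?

I'd stop measuring twenty fractions and spend the time saved on independent cultures and a PS-free control. With only 30 to 40 points between the parent and your strongest mutant, replication will decide what you can resolve.

1. Pool the peak. Reanalyse your old gradients using a fixed window of three or four fractions, dividing summed, blank-corrected fluorescence by summed phosphate. If that reproduces the effect, assay just that pool in triplicate. Save the other fractions, and check each allele's fluorescence profile once in case its peak moves.
2. Measure the assay's floor with a cho1Δ version of your parent, using the same probe and medium and giving all cultures 1 mM ethanolamine. Vesicles without PS still give a signal, and in synthetic medium it may be high enough that your 60 to 70% means almost no exposed PS. Its size is uncertain until you measure it. Use rich medium if your strains allow.
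3. Shrink the prep. Try 250 ml cultures and a step flotation of two to four hours, collecting one interface. Adopt this only if it preserves the gap between the parent and your strongest mutant. Otherwise keep the overnight spin, which costs little working time.
4. Fill the rotor with the parent, cho1Δ and four alleles. If background proves small, give the cho1Δ slot to your strongest mutant. Three runs cover all twelve, so three replicates take nine runs, or about five weeks at two a week. Reshuffle the groups each round.
5. Standardise harvest OD, shift timing, spheroplasting and reader gain, and put fluorescence and phosphate standards on every plate. Blot for probe and flippase, so that an unstable protein isn't mistaken for a transport defect.
6. Analyse log ratios with run as a blocking factor, counting cultures as replicates. If the SD between preps is five raw points, three replicates resolve differences of about 15 points, while ten points takes five or six. Then estimate exposed PS in each run as (mutant − cho1Δ) / (parent − cho1Δ), assuming equal background and a linear response. This widens the error bars along with the gaps. Expect to sort the alleles into groups, then repeat the close comparisons that matter.

Validate the shorter method and make the strains before the student arrives. Allow two weeks for training on the parent, cho1Δ and strongest mutant, five for the screen and one for repeats. A good first exercise is splitting one lysate across all six tubes, which shows how much scatter arises after lysis.

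If your null has a growth or drug phenotype, spot all twelve now for a cheap, independent ranking.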